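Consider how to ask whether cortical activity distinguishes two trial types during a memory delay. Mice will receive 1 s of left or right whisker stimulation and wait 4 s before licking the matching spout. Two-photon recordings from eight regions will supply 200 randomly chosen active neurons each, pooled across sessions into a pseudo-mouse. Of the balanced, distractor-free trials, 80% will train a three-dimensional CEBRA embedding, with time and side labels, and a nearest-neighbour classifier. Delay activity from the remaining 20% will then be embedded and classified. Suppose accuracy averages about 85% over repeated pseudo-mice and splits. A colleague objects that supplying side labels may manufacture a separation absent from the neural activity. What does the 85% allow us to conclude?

I first ask what the side labels do besides guiding the embedding. They can pull training trials apart even when the activity is noise, so a tidy training plot would prove little. But test trials enter the fitted encoder with activity alone. If that activity held no side information, I would expect about 50% accuracy, however separated the training clusters were.

Could pooling leak the answer? Assembling pseudo-trials by side removes natural correlations between sessions, which can shift accuracy, but it creates no side information provided each real trial stays on one side of the split. Splitting by whole trials also keeps neighbouring frames together. Shuffling labels before assembly and rerunning everything would confirm the chance level.

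Then there is the calcium indicator, which stretches signals as well as reporting them. A sensory tail could help early in the delay, though with common indicators it should fade substantially over four seconds. I would check the final second before claiming sustained firing.

I conclude that delay-period activity distinguishes left from right trials, at about 85% accuracy on unseen trials for this pooled population. The labels did not manufacture that. Whether the signal represents remembered touch, a lick plan or accompanying movement remains open.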